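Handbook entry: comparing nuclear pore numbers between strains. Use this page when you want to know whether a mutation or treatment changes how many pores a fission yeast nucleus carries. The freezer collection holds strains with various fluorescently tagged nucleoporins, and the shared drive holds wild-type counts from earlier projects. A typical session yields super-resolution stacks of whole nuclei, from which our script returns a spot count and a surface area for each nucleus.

1. Use one nucleoporin and fluorophore throughout. Markers can give reproducibly different counts, even equally bright partners in one subcomplex, so mixing them can mimic a phenotype.
2. Image a stage-matched control in every experiment, because counts vary between replicates and archived values miss this.
3. Divide each nucleus's count per area by that control's mean, and report these ratios across replicates. Relative changes transfer better than counts.
4. When switching markers, measure a new wild-type baseline over independent replicates beside the old strain, because the offset cannot be predicted.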